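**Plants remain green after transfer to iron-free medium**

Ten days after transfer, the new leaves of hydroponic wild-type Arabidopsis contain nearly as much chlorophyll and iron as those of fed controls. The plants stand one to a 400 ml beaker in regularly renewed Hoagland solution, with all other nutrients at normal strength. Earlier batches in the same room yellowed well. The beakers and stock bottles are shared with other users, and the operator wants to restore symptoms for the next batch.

Look for stray iron and remove its source. Green leaves can have another explanation when many plants share a vessel or when manganese and zinc are both diluted. Those metals enter through the induced iron-uptake system and appear to add to chlorosis, so restricting them preserves colour without any extra iron. Here each plant has 400 ml at normal strength, which excludes that explanation, and the leaf analysis points to a continuing iron supply.

1. Check the preparation record. Make sure nobody added the iron stock or used a premixed micronutrient solution that contains iron.
2. Measure iron in the water, freshly made medium and medium left standing in a beaker without a plant. Iron in fresh medium implicates the water or stocks, whereas an increase on standing implicates the equipment.
3. Remake suspect stocks from high-purity salts and ultrapure water. Label them and reserve them for this work.
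4. Soak beakers and compatible holders in dilute acid under the laboratory's safety procedure, then rinse thoroughly. Replace used foam, and remove any steel clips or fittings that touch the solution.
5. Rinse roots and supports in iron-free solution at transfer. Plugs soaked in the previous medium can carry iron across.
6. Repeat a small batch with the existing plant spacing, recipe and renewal days, alongside iron-fed controls.
7. After ten days, take discs from leaves that grew during the treatment and extract them in pure acetone away from light. With A as absorbance at each wavelength in nanometres, chlorophyll in µg/ml equals 7.05 × A661.6 + 18.09 × A644.8. Convert to an area basis by multiplying by extract volume and dividing by disc area.

Resume full-sized runs once the young leaves are again clearly lower in chlorophyll than those of the controls.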